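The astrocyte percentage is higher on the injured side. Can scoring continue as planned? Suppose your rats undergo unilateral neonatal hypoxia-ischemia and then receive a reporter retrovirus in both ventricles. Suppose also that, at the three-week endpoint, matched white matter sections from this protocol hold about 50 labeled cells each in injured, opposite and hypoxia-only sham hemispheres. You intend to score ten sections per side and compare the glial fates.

Yes, it can. A raised percentage misleads when it comes from a smaller labeled population. That happens in rats injured on postnatal day six and injected two days later, where the injured hemisphere ordinarily holds fewer labeled cells. One would then try sampling more injured tissue and weigh the percentages against the reduced total.

Your totals are about 50 per section on both sides, at the time and in the region you are scoring. Their ratio, R, is therefore about 1, and the agreement with shams supports using the opposite hemisphere as the baseline. Ten sections should give roughly 500 cells on either side.

A fate's injured-to-contralateral count ratio equals R times the ratio of its fractions. With R near 1, percentages track counts, so a higher astrocyte share here does mean more labeled astrocytes per section.

Score ten sections per side, list counts with the percentages, and run your usual comparison across animals.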